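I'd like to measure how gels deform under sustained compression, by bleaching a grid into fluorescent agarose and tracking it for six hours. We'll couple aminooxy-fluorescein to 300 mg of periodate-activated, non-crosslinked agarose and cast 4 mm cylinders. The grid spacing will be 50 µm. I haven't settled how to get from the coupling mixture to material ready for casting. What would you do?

You'll be using a label's position to report a solid's position, so any label that can travel independently is a problem. It is easy to assume that a soluble leftover rinses away, but a network can delay its exit for weeks while letting it move over microscopic distances.

Agarose does this with fluorescein, probably by holding it noncovalently. Roughly a fifth of the signal can still be mobile after three weeks in water. That dye would creep into your bleached lines, costing you contrast and perhaps persuading you that the polymer was rearranging under load.

I would therefore take the gel apart to clean it, which leaves no detectable mobile dye. Work away from light, with solvent-resistant filters. Rinse your batch with 200 mL water, 300 mL acetone and 10 mL DMSO, then dissolve it completely in 40 mL DMSO. Precipitate with acetone, filter, rinse and soak overnight in 400 mL acetone. Rinse with water and acetone, air-dry for two days and dissolve in boiling water to cast.

Judge the result by fluorescence recovery after photobleaching in an unloaded gel, since a clean filtrate can miss slowly released dye. Bleach several 10 µm spots, watching one for two hours. They should stay dark while those in a water-washed sample refill.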